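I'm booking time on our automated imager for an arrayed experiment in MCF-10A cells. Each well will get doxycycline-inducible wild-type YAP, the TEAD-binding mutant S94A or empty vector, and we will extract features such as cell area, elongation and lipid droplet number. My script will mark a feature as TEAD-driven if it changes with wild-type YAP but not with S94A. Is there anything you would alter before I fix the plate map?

Yes, add wells that reduce TEAD itself, and change what the script calls its hits. At present it finds features that need the mutated region of YAP. That region also matters for association with serum response factor, and imaging more cells cannot separate the two partners.

Your rule would misclassify known responses in this very line. IL6 and mammosphere induction are both lost with S94A, but both become stronger when TEAD is knocked down in cells overexpressing wild-type YAP.

On each plate, cross wild-type YAP and empty vector with a control shRNA and an shRNA against TEAD1, TEAD3 and TEAD4 together. Give every well the same doxycycline treatment. Reserve matching wells for RNA, and make sure CYR61 and ANKRD1 decline with knockdown.

For each feature, calculate YAP minus vector separately under the two shRNAs. Depletion also removes things TEAD does without YAP, so inspect the vector wells for shifts of their own.

Have the script award the TEAD label only where knockdown cuts the YAP effect, and file the remaining hits under "needs the S94 region".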